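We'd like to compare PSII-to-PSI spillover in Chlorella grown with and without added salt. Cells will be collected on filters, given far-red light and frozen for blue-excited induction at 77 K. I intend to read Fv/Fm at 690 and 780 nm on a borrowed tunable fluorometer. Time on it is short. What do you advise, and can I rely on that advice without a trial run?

Variable fluorescence in a PSI channel comes both from transferred excitation and from PSII emitting there directly. Going far into the red is no assured escape. In State 1 leaves of spinach, cucumber and Alocasia, Fv/Fm dips near 750 nm, and apparent spillover increases from there towards 780 nm. That pattern isn't established in algae.

You can rely on the algebra without a trial, as long as 690 nm reports only PSII and intrinsic PSI emission stays constant. With R = Fv/Fm and γ the direct PSII share of Fm, spillover is S = [R(λ)/R690 − γ]/(1 − γ). It is also certain that a single γ cannot change your cultures' order, so vary it independently for each.

You cannot take the wavelength or the size of γ on trust. Report S across 0–0.20, but state that this range comes from leaves at 760 nm and that Chlorella could exceed it.

Spend your first session measuring R in both identically pretreated cultures at 690 nm and every 10 nm from 730 to 780 nm. Start with your own minimum, and report 780 nm too if its R is higher.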